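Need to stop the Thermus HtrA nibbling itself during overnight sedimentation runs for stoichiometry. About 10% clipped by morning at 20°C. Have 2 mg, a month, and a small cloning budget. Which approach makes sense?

I'd keep the wild type and run colder and shorter. The obvious serine-to-alanine mutant stops clipping, but inactive HtrAs can form larger assemblies, through retained host substrates or possibly the substitution itself, which could change your stoichiometry.

1. Gel filter just beforehand to remove fragments, which can activate the protease.
2. Run sedimentation velocity at 4°C and about 40,000 rpm for 4 to 6 hours, prechilling the rotor and correcting for viscosity and density. A Thermus enzyme should be very sluggish there.
3. Load 400 µL each at 0.1, 0.3 and 0.9 mg/mL, about 0.5 mg altogether, and check recovered samples on a gel.

If clipping persists or you need 20°C, make the mutant, strip it under denaturing conditions, and refold. Stripping cannot undo an effect of the mutation, so rely on it only if it matches fresh wild type by gel filtration at equal concentrations. Covalent inhibitors can also shift assembly.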